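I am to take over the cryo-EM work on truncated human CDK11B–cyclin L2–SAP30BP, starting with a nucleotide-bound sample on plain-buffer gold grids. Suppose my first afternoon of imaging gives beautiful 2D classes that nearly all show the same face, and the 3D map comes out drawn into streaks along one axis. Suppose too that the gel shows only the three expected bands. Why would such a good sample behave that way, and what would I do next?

My usual response would be to collect longer, but repeating one view won't supply the others. This complex can show extreme preferred orientation on conventional grids. The missing views leave gaps in Fourier space, which explains the streaks, and purity is no protection.

Why the particles line up is unknown. One face may stick to the air–water interface, but I can't build my plan on that guess.

There is a workable recipe using the published 21-residue "cryo-peptide". I'll dilute to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂, then add nucleotide and 200 µM peptide on ice. I'll apply 4 µL to plasma-cleaned UltrAuFoil R1.2/1.3 grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.

How much the peptide itself contributes is unsettled, so I'll freeze two grids with it and two without in the same session. With about 500 movies each, I'll compare angles and directional Fourier shell correlation at equal particle counts. I'll collect where coverage is adequate, preferring plain buffer, and try detergent or tilting if neither passes.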